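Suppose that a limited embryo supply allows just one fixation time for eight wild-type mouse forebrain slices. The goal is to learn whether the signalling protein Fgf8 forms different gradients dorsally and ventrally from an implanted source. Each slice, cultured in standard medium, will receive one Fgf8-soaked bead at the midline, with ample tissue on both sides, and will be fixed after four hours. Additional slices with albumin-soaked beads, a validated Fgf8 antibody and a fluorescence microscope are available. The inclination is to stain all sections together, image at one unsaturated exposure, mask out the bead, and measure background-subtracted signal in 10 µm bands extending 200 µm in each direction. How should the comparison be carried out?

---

The two sides of each slice share a bead, a culture period and a staining run, so differences in bead loading should largely cancel within a slice. A bead sitting slightly off centre could shift the profiles, but measuring from its surface deals with that. Some bead fluorescence will also spill past the mask, though it should be roughly symmetrical and concentrated in the nearest bands, making it an unlikely source of a consistent dorsal or ventral excess.

Background needs more thought. Embryonic forebrain makes its own Fgf8 in restricted regions, and a validated antibody will detect that too. Suppose endogenous protein and autofluorescence contribute a tenth of the signal beside the bead. Where the bead's contribution has fallen about tenfold, they would make up half of the reading, so uneven background could resemble a longer gradient on one side. The albumin slices measure this directly, and can supply the values for the subtraction already intended.

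Would four hours be too early? Spread scales as the square root of twice the diffusion coefficient multiplied by time. Even at an illustrative, heavily hindered 1 µm² per second, 14,400 seconds gives about 170 µm, which suits the window, and ample tissue keeps the edges away. The profiles may still be changing, so I could not separate faster transport from slower clearance. But the question is whether they differ, and one shared time can answer that.

Finally, neighbouring bands are correlated, so twenty bands per side do not provide twenty replicates. There are eight pairs, enough to reveal a consistent, sizeable asymmetry, though perhaps not a subtle one.

I am fairly confident the intended method is sound, and would go ahead with it, taking background from matching positions in the albumin slices. Plot both profiles for each slice, summarise each side by its total signal and the distance containing half of it, and report the paired dorsal minus ventral differences with confidence intervals as the comparison at four hours.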